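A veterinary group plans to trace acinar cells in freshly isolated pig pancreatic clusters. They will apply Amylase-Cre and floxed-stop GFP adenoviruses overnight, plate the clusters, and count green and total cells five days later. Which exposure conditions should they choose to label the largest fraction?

A green cell needs both viruses and enough promoter activity to make Cre. Thus, labelled fraction ≈ fraction receiving both × fraction of those recombining. Temperature could affect either term. In human clusters subsequently plated warm, the customary 37°C overnight labels fewer cells than 4°C. For pigs, that needs checking.

Split one preparation between these temperatures overnight, with replicate wells of both viruses (multiplicity 100 each) and reporter alone. Wash, plate at 37°C, and count on day five. This measures the product without separating its terms. Provided reporter-only wells stay dark, choose cold if its gain exceeds the well-to-well scatter, and otherwise stay warm.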